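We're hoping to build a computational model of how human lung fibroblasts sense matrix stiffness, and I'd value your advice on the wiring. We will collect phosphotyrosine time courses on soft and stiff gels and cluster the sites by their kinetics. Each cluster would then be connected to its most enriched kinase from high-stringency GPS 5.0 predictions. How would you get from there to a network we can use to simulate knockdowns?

I would build two versions of the network, from predictions at 4% and 15% false-positive rates. High stringency increases the overlap between human tyrosine kinases' substrates in GPS 5.0, so giving each cluster a single parent could hard-wire an arbitrary choice into every simulation. The 15% version has more distinct substrate sets but more spurious edges. Repeat the cluster enrichment at each rate, and when several kinases claim the sites driving a cluster, retain each as an alternative parent. Then simulate your knockdowns across those alternatives in both networks.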